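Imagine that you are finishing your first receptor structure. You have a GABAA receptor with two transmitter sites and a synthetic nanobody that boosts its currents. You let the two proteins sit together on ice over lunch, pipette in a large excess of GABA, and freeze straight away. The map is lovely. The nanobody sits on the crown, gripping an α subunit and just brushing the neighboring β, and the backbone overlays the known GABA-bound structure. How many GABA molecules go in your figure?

Most of you will say two, since there was plenty of GABA and nothing covers the entrances. But think about what happened over lunch. A potentiator stabilizes the shape the receptor has with agonist bound, and in that shape the lid, loop C, is down. Your nanobody may have lowered a lid before there was anything to put under it. It can apparently do so from far away, by tilting the subunit that carries the lid.

So ask two questions. Which partner arrived first? And which subunits does the binder touch, even slightly? Here the nanobody arrived first and brushes one β. Follow that β around to its loop C, and you have the pocket that may be closed and empty. The other should fill. Your answer could well be one.

How do you find out? Refine with no symmetry, and strip the ligands from your template. Adjust the contour until GABA is strong in the untouched subunit's pocket. Now leave the slider alone and look at the suspect pocket. Are its side chains just as sharp? Only then does a blank mean something, and it still allows a little occupancy.

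Next, measure tilt and lid closure against agonist-bound and antagonist-bound structures, ideally solved with a silent binder. Keep that result separate, because your beautiful overlay reports only shape.

Then comes the experiment that matters most. Make the same sample with GABA first, timing each incubation. If the blank pocket now fills, you have support for kinetic exclusion. If it stays blank, look into competition, negative cooperativity or weak local resolution. Add binding and washout measurements, remembering that partners can strengthen each other's binding at equilibrium and still fail to meet on your grid.

The evidence here is slender, and entry rates are unmeasured, so do test it. Expect less trouble if the binder is silent, lets go quickly, or has time to equilibrate with agonist present.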